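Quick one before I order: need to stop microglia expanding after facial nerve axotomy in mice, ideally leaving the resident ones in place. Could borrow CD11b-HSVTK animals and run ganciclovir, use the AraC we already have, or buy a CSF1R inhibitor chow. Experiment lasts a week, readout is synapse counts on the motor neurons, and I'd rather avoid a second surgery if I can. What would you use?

I'd buy the CSF1R inhibitor GW2580, which curbs microglial proliferation while largely sparing residents and needs no surgery. Use 0.1% in chow, or 75 to 80 mg/kg daily by gavage, from two or three days before axotomy until collection.

- Avoid standard PLX5622 or PLX3397 chow, which depletes residents.
- AraC is the fallback, but needs a ventricular pump, which you could implant during the axotomy anaesthetic. It also hits other dividing cells.
- Skip CD11b-HSVTK, because systemic ganciclovir causes serious marrow toxicity, so you'd need a pump or chimeras.

Suppression may be partial, so pilot a few mice with Iba1 and Ki67 at day 3, comparing both facial nuclei against vehicle controls. The remaining microglia can still contact motor neurons, so measure their coverage of the somata alongside synapse counts.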